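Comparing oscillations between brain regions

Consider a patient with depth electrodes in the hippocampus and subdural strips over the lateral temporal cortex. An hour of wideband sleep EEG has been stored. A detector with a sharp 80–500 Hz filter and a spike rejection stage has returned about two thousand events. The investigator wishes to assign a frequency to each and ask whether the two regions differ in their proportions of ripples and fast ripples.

A filter's passband does not define the frequencies of the events it detects. The shorter an oscillation, the wider its spectrum, and a large burst near 65 Hz can reach well past 80 Hz. Spike rejection accepts it, while the filtered spectrum misplaces its peak inside the band. Such events occur in both regions and can amount to about a fifth of the total, although the proportion must be measured locally.

Frequency should therefore come from the stored wideband signal. Extract one second centered on each event, compute its Stockwell transform, and read the spectrum at the maximum of the filtered trace's Hilbert envelope. Search between 60 and 500 Hz, first treating any 60 Hz line noise, and accept peaks separated from slower activity by a clear trough.

Report three classes per channel: gamma below 80 Hz, ripples from 80 to under 250 Hz, and fast ripples at 250–500 Hz. If peaks crowd against the search floor, lower it where noise permits. Gamma events may still reflect epileptic tissue, and separating them matters chiefly for band-specific comparisons such as this one.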